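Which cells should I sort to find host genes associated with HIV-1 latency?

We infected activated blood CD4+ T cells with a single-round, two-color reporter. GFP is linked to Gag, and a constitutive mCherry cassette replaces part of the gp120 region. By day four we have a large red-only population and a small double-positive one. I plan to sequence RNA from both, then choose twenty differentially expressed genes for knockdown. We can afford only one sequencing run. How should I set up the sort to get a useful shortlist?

Red-only cells arise whenever the constitutive promoter works but little Gag-GFP is made. That can reflect latency, slow expression, or a defective reporter. Your cassette sits in the intron between the tat/rev coding exons, where it can sharply reduce both proteins. Transcription is weak without enough Tat, and Gag-GFP RNA is poorly exported without enough Rev. Your red-only gate could thus be filled with cells that would otherwise be active, diluting or distorting the host signature you want.

This rests on few constructs, and other labs' findings are mixed, so test yours before paying for sequencing.

1. Most importantly, obtain a version with the cassette downstream of both second exons, around the env/nef junction. Accept the loss of Nef. Keep env inactive through a separate internal deletion, and retain the splice sites, Rev response element, polypurine tract, and 3′ LTR.
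2. Transfect both reporters and the unmodified parent side by side. Quantify spliced tat/rev by RT-qPCR, normalized to gag, then tat and rev individually. Even a downstream cassette can shift their balance.
3. Infect at several doses, and plot double-positive cells divided by all red cells against total infection. Compare Deming fits over the shared range, as both measurements are noisy. The latent fraction shrinks at higher doses, probably because multiple proviruses supply extra Tat.
4. Provide Tat and Rev separately in trans. Tat should raise the active fraction and flatten its dose dependence, while Rev should mainly restore GFP after stimulation.
5. Try PMA/ionomycin. A poor response alongside scarce tat/rev RNA points to the construct. Rescue by an activator plus a histone deacetylase inhibitor does not clear it, because that combination can bypass Tat deficiency.
6. Using the validated reporter, sort both populations later than day five, so that slow starters have turned green. Keep total infection similar across donors, and pair the expression analysis by donor.

Expect fewer red-only cells, and start with more material. Losing Nef may matter in primary cells, so if your question requires it, validate a Nef-preserving design against its parent before choosing genes.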